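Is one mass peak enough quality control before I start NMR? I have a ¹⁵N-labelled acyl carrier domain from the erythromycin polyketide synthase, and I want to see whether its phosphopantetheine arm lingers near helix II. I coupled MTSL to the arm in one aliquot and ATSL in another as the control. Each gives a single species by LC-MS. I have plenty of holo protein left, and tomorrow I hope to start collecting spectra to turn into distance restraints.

The mass confirms the chemistry, but it cannot tell you whether your control has the right conformations. Use your MTSL aliquot, reduced with ascorbate, as the control.

The trouble with ATSL is that a minor change at the tip of that arm can hold it in two long-lived states. They weigh the same but give separate peaks, including at residues with the strongest enhancements. Pick one of a similarly sized pair and your paramagnetic-to-diamagnetic ratio comes out around twofold high, giving an overlong restraint. Reduction changes just one hydrogen atom.

Here is the whole workflow:

1. Run a ¹H-¹⁵N HSQC on your spare holo protein.
2. Make sure the labelling was complete and free reagent was removed. A suitable recipe is tenfold MTSL, without reductant, for 16 hours at 20 °C, followed by size exclusion and a mass check.
3. Finish every paramagnetic experiment. Delays around 0, 8, 16 and 24 ms are a starting point for amide proton R₂.
4. Pipette a fivefold excess of ascorbic acid (200 mM stock) into that very sample and give it two hours at 25 °C. Don't use DTT or TCEP, as they cleave the disulfide.
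5. Verify the pH and that the missing peaks are back and no longer growing, then rerun the experiments.
6. Compare with holo by peak count and by Δδ = √(0.5ΔδH² + 0.1ΔδN²).
7. Obtain Γ₂ as paramagnetic R₂ minus reduced R₂.

Be careful with helix II, because the attachment serine sits at its start. A freely moving arm can broaden amides within about 12 Å of that residue, and bleaching means only a transient approach within around 10 Å.

The ATSL warning rests on little evidence, so you can test your aliquot with an HSQC. Keep it as a fallback only if it passes step 6 without doubling. A blank ZZ-exchange spectrum won't clear it, since exchange slower than about half a second can go unseen.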